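## Liquid sporulation can fail in the heat

Near a budding yeast strain's upper temperature limit, sporulation in agitated liquid acetate can nearly fail while acetate plates still work. With an efficient laboratory strain, expect under a tenth of cells to sporulate in liquid, against three quarters or more on plates. Liquid alone can therefore wrongly suggest that meiosis is impossible at that temperature. Use the whole plate procedure below.

Culture format is the likely reason, but this isn't a like-for-like comparison. The liquid procedure also involves acetate pregrowth, washing, dense 1 mL cultures and sonication before counting. Any of these, or variation between runs, could contribute to the gap.

## Sporulate on plates

Prepare three plates per strain and temperature.

1. Grow each diploid overnight in 5 mL YPD at 30 °C, or 25 °C for *S. uvarum*.
2. Pellet at 2000 rpm for two minutes and resuspend in 450 µL sterile water.
3. Spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Incubate at the target temperature for ten days.
5. Within the next three days, scrape a quarter of the lawn into 1 mL water and score it.
6. Count at least 200 cells twice. Efficiency is the number of asci divided by the total of asci and unsporulated cells.

Count four-spored asci separately, because efficiency includes one-spored and two-spored asci, which can be common. Heat lowers spore viability in some strains, so dissect about 24 tetrads per condition, remembering that this excludes incomplete asci.

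## How far this holds

The plate advantage holds for *S. cerevisiae* SK1 from 25 to 37 °C, most strongly at 37 °C, and for *S. uvarum* CBS7001 at 30 °C. For both strains, liquid remains a good choice in the cold, matching plates at 15 °C and beating them at 10 °C. It also matches plates at 25 °C for the latter strain. Even on plates at 37 °C, expect failure in *S. uvarum* and in many pure, non-laboratory *S. cerevisiae* backgrounds.

Check before relying on an unfamiliar strain or on dilute, well-aerated flasks in the heat. Run the whole plate procedure beside your liquid procedure at both the target and a moderate temperature, in triplicate, and count asci identically.

## What to do by default

When meiosis must happen near the hot limit, start with plates before lowering the temperature. Use plates for the cooler controls too, so that method and temperature are not confounded.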